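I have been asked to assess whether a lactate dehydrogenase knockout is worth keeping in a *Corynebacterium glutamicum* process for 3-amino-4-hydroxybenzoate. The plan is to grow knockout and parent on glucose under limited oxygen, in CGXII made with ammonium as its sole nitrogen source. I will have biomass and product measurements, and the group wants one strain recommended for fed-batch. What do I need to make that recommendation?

My first instinct would be to drop whichever grows badly, but that would mislead me. In this medium the knockout grows poorly and still makes more product. Its growth improves with urea, so the deficit is not an unavoidable price of the deletion.

I therefore need both strains with and without urea, replicated, with the same stirring, airflow and volume. I will compare doses because there is no established optimum. The parent needs its urea cultures too, since it might also benefit. I must measure titre as well as biomass, because the evidence comes from one strain and urea's own effect on production is unsettled.

I should not claim a mechanism. Urea might supply nitrogen, but it also releases CO2, and a response would neither prove nor exclude a redox limit.

If growth improves and titre holds, both strains get urea in fed-batch. If urea does nothing, I will look for another limit and keep the knockout as long as its titre is good. I will track by-products at both stages, and recommend the strain with the better fed-batch titre and yield in a common medium.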